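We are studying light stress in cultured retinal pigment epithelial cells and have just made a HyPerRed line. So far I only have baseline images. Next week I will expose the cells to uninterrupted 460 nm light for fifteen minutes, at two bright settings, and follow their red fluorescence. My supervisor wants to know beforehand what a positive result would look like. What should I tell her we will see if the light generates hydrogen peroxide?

Tell her a positive result will probably slope downward. Oxidation brightens HyPerRed twofold at most, while blue-light bleaching keeps accumulating. Traces may hold for about two minutes before sinking, with the brighter setting lowest despite making more peroxide. This shape comes from yeast, so confirm it in your line.

You also need cells carrying the peroxide-blind C199S variant, imaged identically at both settings. A positive result means the sensor loses less than C199S does. Assuming equal bleaching, quantify it as R = (sensor F/F₀)/mean(C199S F/F₀), matching time and setting, where F₀ is pre-exposure fluorescence.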